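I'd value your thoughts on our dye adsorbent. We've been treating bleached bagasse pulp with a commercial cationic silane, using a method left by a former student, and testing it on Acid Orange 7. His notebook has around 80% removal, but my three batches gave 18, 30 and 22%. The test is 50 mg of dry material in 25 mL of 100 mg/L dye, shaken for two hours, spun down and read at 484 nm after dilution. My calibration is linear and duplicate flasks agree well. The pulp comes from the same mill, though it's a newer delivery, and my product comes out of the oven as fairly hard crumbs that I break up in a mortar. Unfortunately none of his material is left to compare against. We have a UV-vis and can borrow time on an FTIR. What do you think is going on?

My best bet is that your material has too few accessible cationic sites, and the hard crumbs make drying the first suspect. Oven drying a wet cake collapses the fibre pores, and condensed silane can cement them shut, which grinding won't undo. You are getting 9 to 15 mg/g against his 40, and your calibration and duplicates point towards the preparation.

I'd consider these causes, in order:

- The sites may be buried. Exchange the product into ethanol, tease it apart and air-dry it in a thin layer before curing, or freeze-dry it from water, which is safer because ethanol can strip unfixed silane.
- Too little silane may be staying on. An old bottle can have condensed, and thorough washing before curing removes unfixed reagent. Use fresh silane, dose by active content, cure at about 110 °C for an hour and wash afterwards. Check the treatment pH too. If yours is the octadecyl quaternary ammonium silane applied near pH 4, washing before curing can remove nearly all of it, probably because it condenses too slowly. In that case, try pH 8 for 24 hours at room temperature. This improves retention on nanofibrils at the cost of some aggregates, but pulp may differ, so check dye uptake on a small batch.
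- Your test pH may differ from his. This matters greatly for an aminosilane, which needs protonating, but much less for a quaternary ammonium one. Compare pH 3 and 7, recording the final values.
- The new pulp may swell less or carry more negative charge. Soak it overnight and disintegrate it fully before treatment, and try another pulp only if the other checks fail.

The quickest check is to soak some existing crumbs, blend them in water and measure uptake at 2 and 24 hours, alongside unblended crumbs and untreated pulp at equal dry mass. A large gain with blending or time points to access. If uptake stays near that of untreated pulp even at pH 3, suspect low loading. Cut open a dyed crumb too, since an orange shell around a white core shows poor penetration.

FTIR may show a long alkyl chain near 2920 and 2850 cm⁻¹, but cellulose masks the siloxane bands, so an unchanged spectrum is inconclusive.

If these changes all fail, cationize the pulp with glycidyltrimethylammonium chloride and alkali, which gives permanent charge without any drying step.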